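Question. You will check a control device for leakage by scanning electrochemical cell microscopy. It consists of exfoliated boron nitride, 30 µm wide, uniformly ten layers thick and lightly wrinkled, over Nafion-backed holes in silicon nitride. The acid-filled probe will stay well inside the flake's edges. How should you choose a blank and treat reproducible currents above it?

Model answer. A creased sheet on a perforated support may conceal passages to the openings, so that even supported areas give real signal. Monolayer boron nitride can conduct this way along wrinkles that reach holes, probably through enclosed water, and such lines could be misread as leaks.

Protons must first cross the crystal to enter a passage, however. Transport is already undetectable at four layers, even at strained rims, and this flake has ten. Its intact wrinkles are closed to the probe.

Take the blank from the supported region as usual, expecting the noise floor of about 10 fA. Investigate any reproducible, settled current above it as leakage or damage.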